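Can you tell how much work an enzyme does from the cofactor it uses up? Sirt4 spends one cofactor molecule for each chemical tag it removes from a peptide. But one kind of tagged peptide also makes it waste cofactor while the tag stays on. Count all the spending as product, and you overestimate, as you will whenever two processes run through one meter.

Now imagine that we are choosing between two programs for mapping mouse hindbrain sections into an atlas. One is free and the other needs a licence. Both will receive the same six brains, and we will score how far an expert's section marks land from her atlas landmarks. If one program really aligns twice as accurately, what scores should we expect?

Ask what runs through this meter. Misalignment is our product, and the expert's misplaced clicks are the wasted cofactor. She can be off by several times as much as the software. If she is, both scores will come out high and nearly equal, and you may call the programs equivalent. Asking her to click again won't uncover a mistake that she always makes.

For the enzyme you can establish a correction factor, but her error is no fixed fraction of the score. So build a test with an answer key. Slice the atlas digitally, distort the slices realistically, and store the transforms. Give that stack to both programs and, blind, to her. Then report her error, each program's error and each combined error separately.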